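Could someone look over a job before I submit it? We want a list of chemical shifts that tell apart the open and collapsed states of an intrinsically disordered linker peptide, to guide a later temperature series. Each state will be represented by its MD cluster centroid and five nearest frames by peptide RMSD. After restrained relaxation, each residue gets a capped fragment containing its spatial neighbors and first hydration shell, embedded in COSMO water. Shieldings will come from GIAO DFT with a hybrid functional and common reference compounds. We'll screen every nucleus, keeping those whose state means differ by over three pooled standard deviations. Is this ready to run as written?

The shielding calculation looks reasonable. Common references cancel in a difference between states, as does much of the functional's systematic error. Including spatial neighbors should preserve the contacts that define collapse, and explicit water supplies the hydrogen bonds that COSMO misses.

The frame selection needs more thought, because it also sets the denominator of your filter. The five frames nearest a centroid are chosen for being nearly identical, and may be neighbors in time too. Restrained relaxation probably narrows them further. Their spread therefore describes one small patch of conformational space, whereas a disordered state averages over many backbone angles and rotamers. Two centroids could differ by an incidental torsion, giving a carbon shift difference of a few ppm with very little scatter. That nucleus would pass easily even if the full ensembles had the same mean.

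Does the water restore the missing variation? Peptide RMSD ignores it, so each frame carries its own frozen hydrogen bond arrangement. That adds scatter mainly to amide protons, nitrogens and carbonyls, although the experiment averages it away. Real reporters of collapse could then fail while incidental aliphatic differences pass. Screening every nucleus adds chances for error, but a stricter threshold wouldn't repair the bias.

I'm fairly confident the list would be unreliable, so I wouldn't submit this as written. Keep the quantum chemistry, but draw frames randomly across each whole cluster, well separated in time, starting with several dozen per state and fewer residues if cost requires. Rank nuclei by the difference in ensemble means, with uncertainty estimated from trajectory blocks. Before planning the temperature series, confirm that the leading candidates keep their sign and rough size in an independent set of frames.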